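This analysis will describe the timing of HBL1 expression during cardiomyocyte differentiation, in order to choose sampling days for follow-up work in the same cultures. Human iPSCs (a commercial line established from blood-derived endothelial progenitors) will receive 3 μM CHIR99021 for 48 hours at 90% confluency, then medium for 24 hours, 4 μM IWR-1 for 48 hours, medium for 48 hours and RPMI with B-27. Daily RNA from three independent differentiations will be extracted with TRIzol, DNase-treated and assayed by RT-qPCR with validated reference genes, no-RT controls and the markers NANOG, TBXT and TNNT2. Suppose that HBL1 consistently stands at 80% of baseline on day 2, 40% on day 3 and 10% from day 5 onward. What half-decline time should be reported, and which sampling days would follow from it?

Your assay measures HBL1 template relative to reference RNA across the whole culture, so it is worth asking whether anything else could produce this fall. If HBL1 were really constant, the references would have to rise tenfold to mimic your result, which is implausible with validated genes. Genomic DNA could create a false floor, but DNase treatment and clean no-RT controls address that. Falling NANOG, a TBXT pulse and later TNNT2 would confirm that the decline accompanies differentiation. Bulk RNA cannot distinguish repression in every cell from a changing mixture of cells, but either gives the same guidance on when to harvest.

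The timing could also be particular to this line, since lines differ in their response to CHIR99021, and a shift of a day would alter your schedule. That would matter if you changed lines or claimed a general rule. Your follow-up uses the same cultures, however, and three consistent differentiations measure just the behaviour you need.

Half of baseline is crossed between 80% on day 2 and 40% on day 3. Linear interpolation gives 2.75 days, and logarithmic interpolation gives about 2.7. Report a half-decline time of roughly 2.7 days after CHIR99021 addition, bracketed by days 2 and 3, as a description of expression in this line and protocol rather than an RNA half-life. Sample on day 0 for baseline, days 2 and 3 for the transition, and day 5 for the low plateau, harvesting before each medium change. Add day 4 if you want to resolve the tail.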